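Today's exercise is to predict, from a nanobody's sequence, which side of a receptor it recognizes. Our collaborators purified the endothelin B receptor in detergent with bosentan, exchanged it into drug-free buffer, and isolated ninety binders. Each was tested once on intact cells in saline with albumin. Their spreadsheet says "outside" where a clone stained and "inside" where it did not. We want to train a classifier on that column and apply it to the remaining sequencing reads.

Before choosing a model, ask what "inside" measured. It records failure to stain cells without ligand. An extracellular nanobody that needs a drug in the pocket fails that test too, and such clones can emerge even after the purification drug has been washed out. Cross-validation will not expose the mistake, because the held-out labels share it.

So we request new labels. Every clone is stained with vehicle, bosentan, an agonist, and two structurally different antagonists, plus any ligand used during expression. The minimum is vehicle and bosentan, with no analog substituted. Cells receive ligand for half an hour at 4°C, then nanobody at 250 nM for an hour. Ligand stays at 5 µM or 100 times its Kd, whichever is higher, until acquisition ends.

Label a clone "outside" if, in any condition, cells carrying the receptor's surface tag stain about fivefold above ligand-matched cells lacking receptor. Label the others "unassigned" until permeabilized staining supports "inside." Experience is too narrow to supply a correction factor, so measure each clone and then train.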